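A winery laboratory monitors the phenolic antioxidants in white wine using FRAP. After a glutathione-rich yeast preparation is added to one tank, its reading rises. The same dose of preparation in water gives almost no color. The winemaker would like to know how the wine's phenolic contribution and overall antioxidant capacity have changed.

**1. Does the rise show that the wine gained phenolics?**

No. Glutathione can inflate a phenol's FRAP response while hardly reacting alone. At twofold molar excess, thiols can roughly double the signal, with some pairs nearing fivefold. Simple recycling arithmetic tends to predict too little. The excess is measurement bias and does not establish biological synergy.

**2. How can the phenolic contribution be measured?**

Treat laboratory aliquots with mercury(II) acetate before adding reagent, at about 2.5 moles per mole of thiol. When thiol content is unknown, vary the dose and select the plateau without cloudiness. Confirm that the blank is unaltered and that a masked standard mixture agrees with its phenol within about 10%. Mercury is highly toxic and must leave as hazardous waste.

**3. How should overall capacity be measured?**

Use CUPRAC. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted wine, and read at 450 nm after 30 minutes. Its additivity rests on pure compounds, so check it by spiking the wine with glutathione.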